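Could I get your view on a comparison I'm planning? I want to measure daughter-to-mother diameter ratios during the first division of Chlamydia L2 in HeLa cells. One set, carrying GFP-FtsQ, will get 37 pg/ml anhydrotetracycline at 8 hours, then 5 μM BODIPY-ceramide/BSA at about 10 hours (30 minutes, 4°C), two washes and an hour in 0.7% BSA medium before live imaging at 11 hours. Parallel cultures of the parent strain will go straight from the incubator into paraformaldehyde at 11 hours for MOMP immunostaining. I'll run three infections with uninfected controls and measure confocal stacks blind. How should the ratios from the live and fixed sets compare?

The first consideration is whether the live preparation disturbs division. Excess tagged FtsQ could interfere with the division machinery, and a fluorescent lipid could alter membranes. To change the comparison, either would have to arrest or reshape a substantial fraction of dividing cells within one to three hours. The inducer dose is very low and far below antibacterial concentrations, while a brief ceramide pulse followed by back-exchange is a mild, routine way to label chlamydiae. A large effect is unlikely, and would probably be evident as enlarged or misshapen bacteria.

Chilling also pauses development, so the live set may lag by roughly half an hour. Because the ratio depends on division stage, this could modestly favour earlier pairs. However, infections are already somewhat asynchronous, and only dividing bacteria are being measured, so the delay should affect how many pairs are found more than their range of shapes.

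Finally, fixation and the different labels can shift apparent boundaries. Uniform shrinkage cancels in a ratio, and an edge offset of roughly 50 nm in diameter would move a ratio of 0.5 by only a few hundredths. The smallest buds will be the least reliable.

The live and fixed sets should therefore give similar, broadly overlapping ratios, well below one for early budding pairs and approaching one near separation. Comparison at matched stages is the fairest test. Agreement would support the conclusion that the asymmetry is produced neither by fixation nor by the live labelling.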